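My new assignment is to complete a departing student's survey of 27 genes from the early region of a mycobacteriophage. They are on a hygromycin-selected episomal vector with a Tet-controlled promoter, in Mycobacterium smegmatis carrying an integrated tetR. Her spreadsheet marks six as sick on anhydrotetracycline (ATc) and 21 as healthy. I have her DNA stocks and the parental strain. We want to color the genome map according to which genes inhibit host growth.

What does "healthy" establish? It tells me that those cells tolerated however much protein ATc allowed them to make. Induced cells can make less than cells with no repressor, so an inhibitor with a high threshold could be among the 21. I could add more ATc or reduce TetR, but a negative would remain ambiguous. The parental strain removes repression altogether, and all 27 plasmids need to go into it.

1. I'll electroporate equal DNA amounts into a single batch of parental cells, including empty vector, an established inhibitor and a sample without DNA.

2. I'll transform the tetR strain from the same tubes, leaving out ATc. Ordinary yields there will rule out degraded stocks.

3. I'll plate dilutions on hygromycin, work out colonies per microgram, and divide by the value for empty vector in the matching host. Then I'll repeat everything independently.

4. I'll provisionally score ratios below 0.01 as positive. I expect inhibitors to lose about three orders of magnitude or more, while tolerated genes can lose one. Support for those figures is limited, so my replicate scatter will set the final line, and close cases get another run.

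5. I'll respot the tetR transformants in tenfold dilutions on 0, 5, 15 and 50 ng/mL ATc to rank potency. Any broth samples must be taken within hours, before cells with lost or rearranged plasmids take over.

6. For apparent negatives, I'll sequence the promoter and insert from parental-strain colonies. Important ones also get a Western blot of tagged protein beside a known inhibitor, because finding RNA would not show that protein accumulates.

On the map, red will mean reproducibly positive in either test, with an asterisk where only the repressor-free host revealed it. Gray will require normal transformation and growth without TetR plus no response to ATc, and will mean non-inhibitory at the expression achieved. The legend should say that colony loss cannot separate killing from arrest.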